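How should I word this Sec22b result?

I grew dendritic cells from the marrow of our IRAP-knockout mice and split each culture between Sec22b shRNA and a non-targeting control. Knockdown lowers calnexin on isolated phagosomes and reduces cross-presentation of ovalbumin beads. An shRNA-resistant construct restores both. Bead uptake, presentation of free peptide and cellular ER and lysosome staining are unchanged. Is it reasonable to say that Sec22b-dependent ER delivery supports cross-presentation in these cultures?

Yes, that is a reasonable reading. The complication with this kind of experiment arises in dendritic cells that express IRAP. There, Sec22b shRNA may strip away the storage endosomes carrying IRAP and syntaxin 6 while routine organelle stains stay normal. Because IRAP deficiency itself makes phagosomes mature sooner and reduces cross-presentation, it can be mistaken for an effect of reduced ER delivery.

Both of your groups come from IRAP-knockout marrow. The hairpin has no IRAP to remove, so IRAP loss cannot account for the difference between them. Plotting IRAP against residual Sec22b would add nothing.

Go ahead with the ordinary comparison of control, knockdown and rescue, treating each mouse as a biological replicate. You have measured ER delivery directly, checked uptake and peptide presentation, and addressed off-target effects with the resistant construct. Write that Sec22b depletion reduces phagosomal calnexin and cross-presentation, consistent with ER delivery supporting the response. State the genotype in the legend, since the size of the effect applies to that background.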